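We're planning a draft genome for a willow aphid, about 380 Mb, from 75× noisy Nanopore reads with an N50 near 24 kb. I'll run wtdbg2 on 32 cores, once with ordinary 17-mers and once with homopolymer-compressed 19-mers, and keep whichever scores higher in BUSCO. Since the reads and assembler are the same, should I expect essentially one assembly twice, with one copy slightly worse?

You are changing how the program searches the data, and then judging the outcome by a single count. A count says how many things were found without saying which. Two searches with different blind spots can finish almost level while each holds things that the other missed.

Here the searches are your two kinds of seed, and the count is BUSCO completeness. Collapsing runs of identical bases probably changes which read overlaps are detected. Your scores may well be close, but if you take that to mean that the drafts are interchangeable, you could delete assembled genes, along with contigs that bridge gaps in the draft you keep.

Ordinary and compressed k-mers can give wtdbg2 assemblies with different genes and different breaks, and their merge can beat both in completeness and contiguity. The evidence is limited to one aphid, so measure what is available in yours.

Run BUSCO identically on both and compare gene identifiers. The number complete only in the weaker run, divided by the number searched, is a rough ceiling on your gain. Align the drafts as well, looking for contigs that span breaks. If the weaker one adds genes or joins, use quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other draft's N50. Compare all three before polishing, and keep the merge if completeness and contiguity rise, duplication barely changes and the size remains plausible.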